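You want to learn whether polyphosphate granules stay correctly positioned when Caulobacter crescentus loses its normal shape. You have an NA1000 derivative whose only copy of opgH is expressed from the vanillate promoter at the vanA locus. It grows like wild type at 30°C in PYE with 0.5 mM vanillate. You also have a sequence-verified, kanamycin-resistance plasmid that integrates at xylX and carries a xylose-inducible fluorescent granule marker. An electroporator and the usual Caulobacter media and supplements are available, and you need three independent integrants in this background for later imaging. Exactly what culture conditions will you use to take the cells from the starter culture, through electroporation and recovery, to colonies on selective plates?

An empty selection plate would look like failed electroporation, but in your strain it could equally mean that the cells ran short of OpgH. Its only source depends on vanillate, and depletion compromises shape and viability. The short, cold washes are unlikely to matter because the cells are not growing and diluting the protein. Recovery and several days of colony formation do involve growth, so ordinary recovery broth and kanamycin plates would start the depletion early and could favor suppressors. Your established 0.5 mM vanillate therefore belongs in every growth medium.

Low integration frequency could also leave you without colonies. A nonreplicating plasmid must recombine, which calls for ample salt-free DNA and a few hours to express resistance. The assumption so far is that vanillate makes these cells equivalent to wild type throughout the procedure. You know that only for undisturbed growth. OpgH helps the envelope cope with dilute surroundings such as PYE, and expression sufficient for routine culture might fall short during electroporation and selection.

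Whether that matters, and what fixes it, cannot be worked out from the strain's description. Experimental results with such strains indicate that PYE can fail where M2G works, although the finished derivatives grow in both with inducer. Transforming in each medium would show this, whereas a growth curve would not. Support is qualitative and the cause is unproven, so simply adding salt to PYE is not a dependable substitute.

Given that risk, grow the starter and subculture in M2G with 0.5 mM vanillate, keeping all growth at 30°C. Wash exponential cells in ice-cold water, electroporate three aliquots, and recover separately for about three hours in the same medium. Select for three to five days on M2G agar with 0.5 mM vanillate and 25 µg/ml kanamycin. Take one colony per electroporation to avoid siblings.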